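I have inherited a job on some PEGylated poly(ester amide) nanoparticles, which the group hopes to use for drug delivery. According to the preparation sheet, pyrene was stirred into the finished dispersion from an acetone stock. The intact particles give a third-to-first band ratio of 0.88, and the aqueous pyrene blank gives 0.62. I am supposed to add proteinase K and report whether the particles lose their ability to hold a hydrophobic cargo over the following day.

Which direction should I expect? I remember that poly(ester amide)s with pyrenylmethyl chain ends can start near the water value and climb as they degrade. Here, though, the dye was simply mixed in, and 0.88 shows that it really is sheltered from water. The conventional reading therefore applies. I will record I_III/I_I through the day at one temperature, alongside particles without enzyme and a pyrene blank containing enzyme. A decline towards that blank, absent from the untreated particles, will indicate that the probe is losing its hydrophobic shelter.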